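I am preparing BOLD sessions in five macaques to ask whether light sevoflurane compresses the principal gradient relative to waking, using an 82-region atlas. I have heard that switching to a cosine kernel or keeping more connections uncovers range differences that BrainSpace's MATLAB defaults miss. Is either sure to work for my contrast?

Yes, cosine detects narrowing under light sevoflurane in macaques at this resolution, although no setting guarantees significance in a particular sample. Keeping more connections does not detect it, and neither does changing alpha. Before describing cosine as more sensitive, scale each pipeline's state difference by its within-monkey scan-to-scan standard deviation, and confirm consistently stronger narrowing in scans with minimal movement and well-connected graphs. For your sessions, preregister cosine at 10% density with alpha 0.5, and report normalized angle at 10%, 50% and 90% next to it.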